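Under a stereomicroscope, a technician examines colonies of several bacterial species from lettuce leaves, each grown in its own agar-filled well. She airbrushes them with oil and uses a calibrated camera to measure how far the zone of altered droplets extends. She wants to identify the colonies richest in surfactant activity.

**1. What can these zones miss?**

They underrate surfactants that barely leave the colony, so chemically different producers can be misranked at any magnification.

**2. Which added measurement avoids travel over agar?**

Drop spreading does. Suspend an unsprayed duplicate colony in 500 µL of sterile water, vortex for 10 seconds, and set 20 µL on Parafilm. After one minute, compare its diameter with water and 1% SDS drops. Broader drops indicate more extractable activity.

**3. Which isolates need both measurements?**

All do, because the frequency of misranking is unknown. Report the two rankings side by side.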